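When you move a plasmid from E. coli into another bacterium by mating on agar, plate age and the volume you spread can be hidden variables. In matings into Clostridium ljungdahlii that use the RK2 transfer system, the same number of cells gives more transconjugants (recipients that have acquired the plasmid) when spread in a small volume on old, well-dried plates. Both choices matter. Spreading 100 µL on a two-day-old plate does only about as well as spreading 1 mL on a two-week-old one, while 100 µL on the older plate beats both. Mating in liquid fails. The usual habit of reaching for fresh plates therefore costs yield, even when you have concentrated the cells.

Conjugation requires cell contact, and the likely explanation is that dry agar absorbs the liquid and holds the cells together. Alternatively, the small volume may simply start the cells more concentrated, while older plates help in another way, such as improving recipient survival. The advice is the same either way: pour plates ahead and keep the volume small.

Use rich, antibiotic-free agar poured about two weeks earlier, well dried and anaerobic before use. If you cannot wait, leaving fresh plates unsealed and inverted at 37 °C for one to two days appears to help, although it isn't established that this matches ageing.

Transconjugants remain rare, typically a few per million recipients, so a small mating may yield nothing. Workable amounts are 40 mL of recipient at OD600 0.2–0.3, with 40 mL of E. coli donor and 10 mL of an E. coli helper supplying the transfer genes, both at OD600 0.2–0.5. Wash the E. coli to remove antibiotics and oxygen, resuspend them in 100–200 µL of anaerobic medium, and combine them with the recipient pellet resuspended in its residual liquid. Spread the mixture and let it dry completely during 12–20 hours of anaerobic incubation at 37 °C. New transconjugants can grow poorly on agar surfaces, and a workable way to select them is to embed the harvested cells in selective medium with 1.5% low-melting-point agarose at about 37 °C.

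The benefit of aged plates and small volumes isn't established beyond helper-assisted matings into one C. ljungdahlii strain, and a protocol that already gives enough colonies can stay as it is. For another recipient with poor yields, compare your usual plates and volume with 100 µL on aged plates. Keep cell numbers and selection identical, and count transconjugants.

For C. ljungdahlii, default to spreading about 100 µL of concentrated mixture per well-dried, two-week-old plate.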